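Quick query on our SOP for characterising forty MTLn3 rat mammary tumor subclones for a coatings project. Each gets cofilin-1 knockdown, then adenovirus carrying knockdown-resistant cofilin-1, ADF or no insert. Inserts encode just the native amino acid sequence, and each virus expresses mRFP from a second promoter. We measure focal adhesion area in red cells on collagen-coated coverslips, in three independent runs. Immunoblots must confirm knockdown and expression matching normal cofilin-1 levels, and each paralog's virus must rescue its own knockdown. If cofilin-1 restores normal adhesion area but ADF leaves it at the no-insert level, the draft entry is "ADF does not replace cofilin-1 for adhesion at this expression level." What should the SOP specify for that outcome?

A failed rescue means something only if the replacement protein had a fair chance to work, so it helps to go through the ways it might not have. One is that the construct makes a damaged protein. ADF and cofilin are small, and an attached tag can interfere with their handling of actin. Here, though, the inserts encode native sequences and mRFP is made separately. The ADF virus must also rescue ADF knockdown, which shows directly that its product works.

Next comes the amount. A red cell tells you that the virus arrived, but it does not tell you how much ADF was made. The immunoblots supply that information. They average over cells, and individual cells will vary, but the cofilin-1 virus faces the same variation and still rescues in the outcome you describe. More ADF might conceivably do the job, which is why the words "at this expression level" belong in the entry.

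You might then wonder whether the adhesion change comes from something other than losing cofilin-1. An off-target effect of the knockdown would not ordinarily be reversed by resistant cofilin-1, and the no-insert virus accounts for infection and mRFP. That same rescue shows that the measurement can detect recovery on these coverslips, while three independent runs protect against one unlucky preparation.

Finally, consider whether the sentence claims too much. Related proteins need not be interchangeable, and these two differ in how they turn over actin, so the result is biologically reasonable. Subclones may differ too, but each is characterised against its own controls. The entry asserts no mechanism and says nothing about other cell functions.

Keep the entry as drafted: "ADF does not replace cofilin-1 for adhesion at this expression level." Record it for each subclone that shows this outcome and passes your existing checks. I am confident the design supports that reading.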